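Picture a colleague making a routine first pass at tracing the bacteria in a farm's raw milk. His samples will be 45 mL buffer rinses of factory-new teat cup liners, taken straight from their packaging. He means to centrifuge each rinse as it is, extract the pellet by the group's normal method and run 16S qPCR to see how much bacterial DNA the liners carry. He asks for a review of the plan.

The plan is sound. Centrifuging first is a drawback when the sample is raw cow's milk headed for host depletion. There, dispersing casein with a larger EDTA dose before the spin lowers Ct by nearly two cycles relative to a brief, small dose afterwards.

These liners have never touched milk. Their rinses contain no casein, so there is none to disperse either before or after centrifugation. He should pellet the rinses as they are, extract in the normal way and run his qPCR.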